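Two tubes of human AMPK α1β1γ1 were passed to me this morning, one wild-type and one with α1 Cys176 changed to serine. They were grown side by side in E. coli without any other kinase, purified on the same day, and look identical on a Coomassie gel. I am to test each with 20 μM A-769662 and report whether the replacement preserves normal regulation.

I should match their phosphorylation before comparing them, using CaMKK2 and MgATP until both pThr172 and pSer108 plateau. Parallel preparation is not enough. Wild-type autophosphorylates somewhat over half its β1-Ser108 during expression, while C176S leaves that site bare and its drug pocket less stable. Tested directly, a healthy mutant would look broken. After treatment, it should respond to A-769662 and AMP separately, and even untreated it should respond to the pair together. The evidence here is slim, so I will save untreated aliquots and blot them for pSer108 and total β1.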